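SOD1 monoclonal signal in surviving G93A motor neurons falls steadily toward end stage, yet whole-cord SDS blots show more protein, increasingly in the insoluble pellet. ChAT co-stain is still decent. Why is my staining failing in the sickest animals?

Most likely the epitope is becoming hidden as SOD1 misfolds and aggregates. SDS unfolds the protein and exposes it again, which explains the stronger blots, while decent ChAT argues against general tissue failure. Check where the clone binds and which form it recognizes, since an epitope in the aggregate core may be buried, and an antibody that prefers native SOD1 could lose its epitope altogether.

Run adjacent early and end-stage sections with no retrieval, citrate pH 6 at 95 °C for 20 minutes, and citrate followed by 70 to 90% formic acid for about 5 minutes. Recovery mainly at end stage supports masking. Use adhesive slides, include a nontransgenic control, and keep an untreated neighboring section for ChAT, which may not tolerate the acid.

In parallel, try an antibody to a distant SOD1 epitope, ideally outside the aggregate core, or a polyclonal, plus a misfolding-selective antibody such as C4F6 or B8H10 on untreated sections. This is the better test if your clone is conformational, because retrieval may weaken its binding further. Compare each antibody's intensity in ChAT-defined neurons with its own early-stage value. A steeper fall with your clone suggests masking, though affinity differences can contribute. Ubiquitin or p62 will help locate inclusions.

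If every approach shows dim cell bodies, the decline may be real. Whole-cord blots include glia, axons and neuropil aggregates, and vacuoles can lower mean intensity within neurons. Look for signal outside your ChAT masks, and fall back on a filter-trap assay of dissected ventral horn to measure aggregate load. For now, avoid reporting this monoclonal's intensity as total SOD1.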